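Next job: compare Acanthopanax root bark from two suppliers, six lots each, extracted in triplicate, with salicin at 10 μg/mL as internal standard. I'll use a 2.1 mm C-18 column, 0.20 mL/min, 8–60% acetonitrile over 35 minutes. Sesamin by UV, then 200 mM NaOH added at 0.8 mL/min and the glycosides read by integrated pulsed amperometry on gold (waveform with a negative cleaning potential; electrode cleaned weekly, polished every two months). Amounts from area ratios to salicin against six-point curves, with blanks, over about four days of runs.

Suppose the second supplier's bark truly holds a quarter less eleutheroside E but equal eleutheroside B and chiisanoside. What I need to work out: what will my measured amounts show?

The second supplier's eleutheroside E should come out at about 75% of the first supplier's, with eleutheroside B and chiisanoside about equal, within lot-to-lot scatter.

Acetonitrile can adsorb on gold and depress the response, so could it cause enough drift to distort that? The NaOH dilutes the column flow fivefold, leaving about 1.6–12% acetonitrile at the electrode. The waveform cleans the surface on every cycle, which limits build-up, and four days fits within the weekly cleaning interval. Each compound also elutes at the same solvent composition in standards and samples, so steady suppression is built into its calibration. General sensitivity changes largely cancel in the ratio to salicin. To erase or mimic a 25% gap in E alone, the remaining drift would have to be large, specific to that compound and aligned with supplier, which is implausible here.

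I'll average the three extractions for each lot and compare six lots against six. The precision of the 0.75 ratio will depend mainly on how much the lots naturally vary.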